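This method uses drug sensitivity to detect partial FoF1-ATPase loss in cultured bloodstream-form Trypanosoma brucei. Cells can lose over 90% of the structural subunit Tb1 or OSCP with no detectable change in growth or live-cell TMRE staining. Such knockdowns lower the IC50 of oligomycin, the usual probe, only about twofold. Carboxyatractyloside, which blocks the mitochondrial ADP/ATP carrier, gives a shift of roughly ten- to seventyfold, so use it for these cells.

The carrier imports the ATP that the enzyme hydrolyzes to maintain membrane potential. Cells with few complexes probably have little spare capacity and therefore tolerate less inhibition of either step. Why carboxyatractyloside gives the larger shift is unknown. Carrier protein falls by about half in these knockdowns, and the extra sensitivity could come from having less of the drug's target or from the shortage of ATPase complexes itself.

One way to run the assay is to induce RNAi for four days with 1 µg/ml tetracycline, then seed induced and uninduced cells at 500 per well in 200 µl. Cover 0.98 to 4000 µM carboxyatractyloside, with drug-free wells for each culture. For oligomycin, cover 9.78 to 5000 ng/ml. After 72 hours, add 20 µl of 125 µg/ml resazurin, and read fluorescence 24 hours later. The shift is the uninduced IC50 divided by the induced IC50. Include parental cells with and without tetracycline to measure background scatter.

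Confirm hits on blue native immunoblots, looking for fewer FoF1 monomers and dimers and more free F1, and blot for the carrier too. Test function by ATP-driven polarization in permeabilized cells, which reveals deficits that live-cell TMRE misses. Use 2 ml of assay buffer containing 5 µM safranin O and 4 µM digitonin, and add 1 mM ATP. Either 10 µg/ml oligomycin or 1 µM carboxyatractyloside reverses the signal, which depends on both the enzyme and the carrier.

The larger shift is established for strong structural-subunit knockdowns in which the carrier also falls. For milder knockdowns, F1 subunits, assembly factors or lines with normal carrier levels, run oligomycin alongside, and blot before dismissing a negative. Before committing to a large screen, or to other strains or life stages, compare both drugs on an OSCP knockdown and a roughly 50% carrier knockdown. If carrier loss alone produces a large shift with a drug, that drug cannot by itself identify ATPase loss. Near-complete subunit loss needs no drug test, as it collapses TMRE staining and stops growth.

By default, test bloodstream-form knockdowns with carboxyatractyloside, and conclude that a hit has lost ATPase complexes once native blots show it.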